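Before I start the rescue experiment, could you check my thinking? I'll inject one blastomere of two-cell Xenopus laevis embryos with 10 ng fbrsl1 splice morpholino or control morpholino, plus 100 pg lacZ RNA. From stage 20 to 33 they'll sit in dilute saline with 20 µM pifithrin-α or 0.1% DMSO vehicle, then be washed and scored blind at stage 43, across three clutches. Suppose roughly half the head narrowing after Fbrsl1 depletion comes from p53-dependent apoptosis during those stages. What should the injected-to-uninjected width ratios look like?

I'd expect a partial rescue. Control morpholino embryos should sit near 1.0 in either bath, and fbrsl1 morphants in DMSO should fall below that. Pifithrin-α should close about half the gap if it blocks p53 effectively. For illustration, a ratio of 0.80 would rise to roughly 0.90, or somewhat less with incomplete inhibition.

Could the drug or solvent alter head growth enough to distort that? DMSO at 0.1% is mild and is present in both baths. Pifithrin-α could have effects of its own, but it reaches both sides of each embryo, so a general change in head size largely cancels in your ratio. To mimic rescue, it would have to affect the injected side differently, and your drug-treated control morpholino embryos would reveal any such effect tied to injection itself.

The straightforward prediction holds. Compare treatments within each clutch, using lacZ to identify the injected side, and expect the treated morphants to land about midway between the vehicle morphants and the controls.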